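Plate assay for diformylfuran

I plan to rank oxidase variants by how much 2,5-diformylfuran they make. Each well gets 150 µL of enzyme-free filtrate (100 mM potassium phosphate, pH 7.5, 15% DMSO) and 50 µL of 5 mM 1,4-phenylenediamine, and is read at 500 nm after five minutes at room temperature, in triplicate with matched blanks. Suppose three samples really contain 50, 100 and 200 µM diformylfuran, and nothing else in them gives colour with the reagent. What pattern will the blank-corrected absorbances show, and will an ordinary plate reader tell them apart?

After mixing, the wells contain 37.5, 75 and 150 µM diformylfuran, 1.25 mM diamine and about 11% DMSO. Colour comes from conjugated imines formed between the dialdehyde and the diamine. Even in the strongest sample, the diamine is in roughly eightfold molar excess, so approximately the same fraction of diformylfuran should become coloured product in each well.

DMSO could slow that reaction, and a blank would not correct for this, because it removes only background such as oxidised diamine. However, all three samples share the same solvent, pH and development time. With the reagent in excess, slower development scales their signals by a common factor, which cancels in the comparison. DMSO would have to suppress colour almost to the noise level to spoil the ranking. That is unlikely in a mixture that is nearly 90% aqueous, where it also helps keep the products dissolved.

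An error that would not cancel is a change in colour yield with concentration, through reagent depletion or oligomer formation. Here the excess favours short, amine-capped products, and even complete conversion to the bis-imine consumes only 6% of the diamine in the weakest sample and 24% in the strongest. That could bend the response modestly, but could not plausibly erase twofold steps.

For detection, 200 µL gives a path of roughly 0.6 cm in a standard 96-well plate. Separating the closest pair by 0.01 absorbance requires an effective absorption coefficient of only about 450 per molar per centimetre. That is a modest requirement for such conjugated products, even with incomplete conversion or a reading away from the peak.

The blank-corrected absorbances should therefore rise in approximately a 1:2:4 pattern, and an ordinary plate reader should distinguish them. The assay suits the ranking as planned, with standards in the same buffer and DMSO, read at five minutes, if absolute concentrations are wanted.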